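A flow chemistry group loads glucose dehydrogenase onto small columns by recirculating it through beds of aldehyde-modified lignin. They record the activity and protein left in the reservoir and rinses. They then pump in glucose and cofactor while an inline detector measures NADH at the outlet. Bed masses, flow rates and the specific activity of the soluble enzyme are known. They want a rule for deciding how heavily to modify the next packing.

Convention favors few aldehydes to limit distortion, but this overlooks lignin's own grip on protein.

Let P be bound protein per gram, s the free specific activity, and r the fraction of activity recovered. At low conversion:

A = flow rate × outlet NADH concentration / bed mass = P × s × r.

Reservoir depletion reveals only P. Since bare lignin also captures enzyme, P hardly changes with aldehyde density, leaving r = A / (P × s) to decide performance.

Now picture r as the fraction surviving covalent attachment times the fraction surviving backbone contact. Removing aldehydes may raise the first factor while lowering the second much further, so A can collapse despite complete capture.

Therefore, begin near 1.5 mmol/g, or coat the packing with hydrophilic polyethyleneimine. Load a borohydride-quenched bed too, since uptake there demonstrates noncovalent adsorption. Rank washed beds by A.

The backbone explanation is inferred from limited evidence, and mass transfer also affects r, so compare densities at matched loading, contact time and flow.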